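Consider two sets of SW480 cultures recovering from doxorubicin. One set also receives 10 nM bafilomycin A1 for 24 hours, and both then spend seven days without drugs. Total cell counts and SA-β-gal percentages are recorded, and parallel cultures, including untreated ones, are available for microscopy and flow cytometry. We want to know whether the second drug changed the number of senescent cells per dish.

Let a dish contain N cells, of which a fraction s is senescent, and let d be the probability that a senescent cell stains. Ignoring background, the blue count is B = N × s × d. The ratio of B between arms measures the change in senescent cells only if d is equal in both.

But d depends on lysosomal function, and bafilomycin can hold it near zero a week after withdrawal. B then collapses even if N × s is unchanged. Requiring additional markers cannot help, because cells positive for all of them can never outnumber B.

The definition must therefore omit the stain. Measure q, the fraction that is enlarged, p21-positive and EdU-negative after 24 hours of labeling, with cutoffs from untreated cells, and compare N × q.

Because doxorubicin-induced senescence often involves polyploidy, also use propidium iodide to obtain f = cells above 4C / intact single cells. Report both f and N × f, as slower diploid regrowth shrinks the denominator.

Both measures are proxies, and the recovery time of d is uncertain. Test q against the blue fraction where no bafilomycin was given.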